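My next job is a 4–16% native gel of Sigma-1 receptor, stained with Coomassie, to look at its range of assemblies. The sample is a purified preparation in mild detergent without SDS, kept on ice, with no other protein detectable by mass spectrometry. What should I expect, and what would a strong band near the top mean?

The obvious fear is that SDS will break up the assemblies, but this buffer has none. I'm more interested in whether I can assign an identity from one signal, since such rules fail when something else satisfies them. A histone-mark rule for finding enhancer proteins, for instance, also catches Polycomb proteins around silent promoters. Likewise, native immunoblots of concentrated RIPA lysate can show a top band even in cells lacking this receptor, exaggerating its oligomers.

That mistake needs other material capable of supplying the signal. I have no lysate, no antibody and no second protein abundant enough to stain strongly.

I expect that there may be several bands, including large forms, which purified receptor can produce. I'll run the gel normally and count a strong, resolved top band as receptor assembled in this preparation.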